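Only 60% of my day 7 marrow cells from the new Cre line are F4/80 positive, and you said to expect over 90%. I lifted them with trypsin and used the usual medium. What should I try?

Start by repeating the stain without trypsin, since harsh lifting can reduce surface staining and damage cells. The histogram is a useful clue: one dim, smeared peak suggests a handling or staining problem, while a distinct negative population suggests other cells.

1. Change the harvest. Rinse away floating cells, which are often immature cells or granulocytes, then lift with cold PBS and 5 mM EDTA for 10 to 15 minutes. Non-treated Petri dishes make this much easier. Lift a parallel dish with trypsin to compare.
2. Check the staining. Use Fc block, gate on live singlets and set the boundary with a fluorescence-minus-one control. Add CD11b and CD64, since cells positive for both are probably macrophages even if F4/80 is dim.
3. Check differentiation. Even the usual medium can have weak M-CSF, especially with an old or new batch of L929 supernatant. Try 20 to 25 ng/mL recombinant M-CSF, feed on day 3 or 4, avoid overcrowding and stain again on day 9.
4. Test the line. Grow Cre-negative littermate marrow alongside. If only the Cre-positive culture stays low, use Cre-only mice to separate an effect of Cre or its insertion from loss of any floxed gene.

If you need cells meanwhile, enrich with F4/80 beads and treat controls identically, but recheck any deletion because enrichment can favour escapers.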